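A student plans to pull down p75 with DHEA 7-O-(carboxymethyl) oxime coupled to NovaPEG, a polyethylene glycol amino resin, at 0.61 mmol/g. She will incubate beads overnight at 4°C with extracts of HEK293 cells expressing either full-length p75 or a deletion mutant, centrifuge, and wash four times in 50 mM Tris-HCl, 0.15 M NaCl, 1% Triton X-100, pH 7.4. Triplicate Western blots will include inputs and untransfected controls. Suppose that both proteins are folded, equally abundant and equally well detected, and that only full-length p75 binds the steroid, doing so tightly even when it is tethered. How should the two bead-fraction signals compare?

The bead signal is the sum of receptor held by the steroid and receptor retained in other ways. Since the proteins are equally abundant, folded and detectable, only full-length p75 contributes the first term. The comparison depends on whether the second term could swamp it.

Both receptors might stick to the support. Uncoupled amines could act as an anion exchanger, and densely attached steroid could provide hydrophobic patches for a membrane protein. To erase the difference, this adsorption would have to survive four washes and retain about as much protein as tight, specific binding does. That is unlikely here. Hydrated polyethylene glycol adsorbs little protein, 0.15 M NaCl weakens electrostatic attachment, and 1% Triton X-100 both coats transmembrane segments and competes for hydrophobic surfaces. A faint background is plausible, and the mutant lane will indicate its size. Untransfected extracts check antibody specificity but do not measure receptor sticking, so acetyl-capped resin without steroid is the appropriate blank for that.

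The opposite risk is too little specific capture, because a detergent-solubilised receptor may not reach steroid deep within the beads. However, at 0.61 mmol/g, one milligram of resin carries up to about 600 nmol of ligand, against roughly picomoles of receptor. Even a tiny accessible fraction leaves a large excess. Tight binding to the tethered steroid is given, and the high local ligand density favours rebinding during washes.

Full-length p75 should therefore give a clear, much stronger band in the bead fraction, while the deletion mutant should be faint or undetectable at its own expected size, despite matching inputs. Untransfected controls should show little or no corresponding signal. This would indicate that the deleted region is required for capture by immobilised DHEA.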